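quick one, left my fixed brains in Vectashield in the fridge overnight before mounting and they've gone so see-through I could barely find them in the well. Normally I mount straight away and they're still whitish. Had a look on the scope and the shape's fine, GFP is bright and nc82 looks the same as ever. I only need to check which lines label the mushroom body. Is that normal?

Yes, that's normal. Vectashield is glycerol-based, and overnight it soaks right through the tissue and evens out the refractive index, so the brains scatter less light and turn transparent. With good shape, bright GFP and normal nc82, they're fine to score, and the clearing may even help you see deeper.

The only real risk is losing them while mounting:

1. Put the dish on a black background and light it from the side, or find them by GFP under a fluorescence dissecting scope.
2. Transfer them in a little Vectashield using a cut P200 tip, and count them onto the slide.
3. Mount them anterior side up, which puts the mushroom body lobes nearest the coverslip. Use spacers, such as a No. 1.5 coverslip on each side, so they don't get squashed.
4. Seal with nail polish and store them in the dark at 4°C.

A 20x stack with steps of about 2 µm is plenty for checking GFP against the lobes in nc82. Go deep enough to include the calyx at the back, and keep the settings the same between lines, turning up the gain before calling one negative.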